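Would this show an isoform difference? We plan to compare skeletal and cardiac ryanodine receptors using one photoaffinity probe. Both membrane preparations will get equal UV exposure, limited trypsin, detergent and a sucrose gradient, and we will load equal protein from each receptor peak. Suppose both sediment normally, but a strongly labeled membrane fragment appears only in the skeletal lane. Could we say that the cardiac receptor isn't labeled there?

Best answer: Your comparison passes through a step that selects for holding together. If two groups differ in retention, they will appear to differ in whatever you measure afterwards. Migration assays suffer from this: cells that cross a filter and then fall off go uncounted, so weaker adhesion reads as less movement.

Your cardiac fragment might be labeled just as well but released more readily, giving you a false isoform difference. I don't know that the isoforms differ this way. However, there is one known case of a heavily labeled ryanodine receptor fragment staying near the top, probably freed by detergent, while the digested channel sediments normally.

Peak position therefore can't support your claim. For both isoforms, label with and without excess competitor, and put every fraction plus the pellet on gels. Get mass spectra of competable bands to distinguish receptor from labeled calcium pump. Also label and digest each purified receptor and skip the gradient. If the cardiac band appears then, suspect shedding.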